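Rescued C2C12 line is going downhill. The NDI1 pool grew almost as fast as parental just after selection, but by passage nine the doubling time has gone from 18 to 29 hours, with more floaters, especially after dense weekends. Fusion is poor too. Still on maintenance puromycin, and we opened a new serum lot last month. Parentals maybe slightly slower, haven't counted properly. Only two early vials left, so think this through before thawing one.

My best bet is that dense weekends have depleted the fusion-competent myoblasts, though serum could be contributing. The vials stay frozen until I've checked, likeliest first:

1. Overgrowth damage would persist in any medium. I'd need to restart, splitting at 50 to 60% confluence and seeding lightly on Fridays.
2. Poor serum should slow parentals too, and would mean changing lots.
3. Puromycin could be killing cells that have silenced the cassette, so withdrawal should reduce floaters.

I'll test for mycoplasma today, then count both lines for three days in old versus new serum, with the pool on and off puromycin. Then I'll thaw one vial into the best conditions and bank ten within two passages. If that declines too, I'll suspect NDI1 burden and rederive with weaker expression.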